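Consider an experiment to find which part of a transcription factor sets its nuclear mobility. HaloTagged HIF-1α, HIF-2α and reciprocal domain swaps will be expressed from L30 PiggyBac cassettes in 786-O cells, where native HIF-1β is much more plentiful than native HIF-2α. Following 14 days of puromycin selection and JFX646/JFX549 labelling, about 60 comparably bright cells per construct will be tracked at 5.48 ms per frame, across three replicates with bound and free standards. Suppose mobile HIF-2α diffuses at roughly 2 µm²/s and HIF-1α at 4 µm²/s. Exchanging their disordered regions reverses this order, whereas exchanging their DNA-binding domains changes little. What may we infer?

I start with what single-molecule tracking of a transcription factor relies on: an intact, stable nuclear protein with access to its usual partners. HIF-α would ordinarily be an awkward subject, because oxygenated cells destroy it within minutes, potentially leaving few full-length molecules among tagged fragments. But 786-O cells lack functional VHL, so both isoforms and the swaps escape that route. Exchanging the degradation domains along with the disordered regions is therefore unlikely to create a false mobility difference.

Could the transgenes saturate HIF-1β or chromatin sites, leaving a fast surplus? To explain this pattern, the surplus would have to be large and consistently greater for constructs carrying the HIF-1α disordered region. L30 is a modest promoter, HIF-1β has considerable headroom over native HIF-2α, and comparably bright cells carry similar amounts of tagged protein. Dimerisation also depends mainly on the folded bHLH-PAS region, while filling stable chromatin sites would chiefly change the bound fraction. Saturation could shift the absolute values, but it is a poor explanation for a reciprocal reversal.

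The speeds also suit the method. I estimate typical two-dimensional steps of roughly 0.21 and 0.30 µm per frame, well above localisation error, with the standards anchoring the bound and free populations.

I would infer that the disordered regions are the main determinant of the difference in mobile diffusion between these isoforms in 786-O cells, with HIF-2α's conferring slower movement and DNA-binding domain identity contributing little. Halving diffusion by size alone would require roughly eight times the mass for a compact particle, so transient interactions or larger complexes are the likely cause, although these data do not identify the partners.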